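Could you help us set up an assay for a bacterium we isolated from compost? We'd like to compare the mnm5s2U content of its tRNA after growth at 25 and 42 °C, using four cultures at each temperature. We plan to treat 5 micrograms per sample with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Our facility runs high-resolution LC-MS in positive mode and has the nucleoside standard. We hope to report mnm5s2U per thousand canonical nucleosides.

Each nucleoside peak arises when enzymes cut residues out of RNA and remove their phosphates, so it represents only the residues that end up free. For mnm5s2U in E. coli tRNA, measured in negative mode, your enzyme mixture also leaves a few percent as dinucleotide and an unknown fraction as a +154 Da product, probably generated during digestion. A standard curve overlooks those two. Since both your organism and your polarity differ, check whether this applies before running the series.

1. Record one digest in full scan, and run the enzymes without RNA as a blank. Across the complete chromatogram, extract the protonated ions at m/z 304.097 (free), 458.1 (+154 product, starting at ±0.2) and 610.122 (dinucleotide). Give 458.1 the same attention even if 610.122 is faint, since scarce dinucleotide does not establish complete recovery.

2. Keep only candidates that have a fitting isotope pattern, yield fragments of the modified base and do not occur in the blank. If the heavier species are negligible, proceed with your usual calibration.

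3. If they are appreciable, you can report simple detection. For the comparison you want, I would first try a total: convert each area to an amount by dividing by that species' response factor, then add them. Your standard calibrates the free species alone, so a total using one shared factor must be described as semiquantitative.

4. Digest matched portions with more and less enzyme, and for longer and shorter periods, to learn whether that total is stable.

5. Process a known amount of mnm5s2U-containing oligonucleotide and divide the amount found by the amount added. If this recovery is low, validate an alternative digestion. Spiked nucleoside would reveal nothing about losses at cleavage.

The canonical nucleosides in your denominator can be calibrated as usual. For the numerator, collect all three signals at both temperatures and avoid any blanket correction. Present the free values as lower bounds until you have shown the heavier species to be negligible or have accounted for them.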